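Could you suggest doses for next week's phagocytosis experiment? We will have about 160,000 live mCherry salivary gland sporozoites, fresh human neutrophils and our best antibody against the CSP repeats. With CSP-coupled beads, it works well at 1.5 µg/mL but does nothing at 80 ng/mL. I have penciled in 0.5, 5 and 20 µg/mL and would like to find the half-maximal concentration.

Go much lower. An antibody that looks inactive on beads can still drive strong sporozoite uptake at a few ng/mL, so all three proposed doses probably overshoot, and they risk direct killing too.

Start at your bead floor and run 80, 16, 3.2, 0.64, 0.128 and 0.026 ng/mL, plus no antibody. Duplicates at 10,000 parasites per well, in equal volumes, will use 140,000.

Evidence for the exact range is slim. Slide downward if every dose gives high uptake, or upward, checking viability, if there is no plateau. Then sample closely around the midpoint.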